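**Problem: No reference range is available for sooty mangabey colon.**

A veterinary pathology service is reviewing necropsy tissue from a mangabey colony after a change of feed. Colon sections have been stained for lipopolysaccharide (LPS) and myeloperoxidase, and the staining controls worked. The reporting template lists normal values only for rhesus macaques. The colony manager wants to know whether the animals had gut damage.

Build a reference from healthy mangabeys sampled before the feed change, stained alongside your cases. Report barrier failure when staining above that baseline accompanies breaks in claudin-3-stained epithelium and LPS in a distant lymph node.

Rhesus limits can mislead because these markers also reflect retention and resident cells. Healthy African green monkeys exceed healthy rhesus on both, reaching the levels of some chronically SIV-infected rhesus, despite an unbroken lining and almost no LPS in peripheral nodes. Mangabeys may or may not share that pattern, so do not borrow green monkey values either.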